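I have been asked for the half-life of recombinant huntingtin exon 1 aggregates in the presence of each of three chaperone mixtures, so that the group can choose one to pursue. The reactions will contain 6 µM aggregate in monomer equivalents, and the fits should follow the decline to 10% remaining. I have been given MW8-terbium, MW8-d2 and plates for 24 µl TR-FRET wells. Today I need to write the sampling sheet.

My half-lives will mean something only if the late samples are measurable. I would instinctively dilute to 10 nM to avoid a hook, but this pair needs roughly 40 nM in TR-FRET, so I would probably be fitting noise. Even starting at 100 nM would lose the tail after little more than one half-life.

I should work backward. Keeping the 10% point near 150 nM means starting at 1.5 µM, within the roughly hundredfold window. I will resuspend each aliquot, dilute it twofold and add 12 µl to 12 µl of antibody mix. Scaling 1 ng donor and 10 ng acceptor per 6 µl gives 4 ng and 40 ng.

That window is thinly documented and does not tell me where a hook begins. I will first titrate twofold from 3 µM to about 20 nM, checking proportionality and finding where signal reaches the blank mean plus three standard deviations. If my whole decline fits, I can calculate half-life as ln 2/k for exponential curves. Otherwise I will use washed electrochemiluminescence, which reaches picomolar levels.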